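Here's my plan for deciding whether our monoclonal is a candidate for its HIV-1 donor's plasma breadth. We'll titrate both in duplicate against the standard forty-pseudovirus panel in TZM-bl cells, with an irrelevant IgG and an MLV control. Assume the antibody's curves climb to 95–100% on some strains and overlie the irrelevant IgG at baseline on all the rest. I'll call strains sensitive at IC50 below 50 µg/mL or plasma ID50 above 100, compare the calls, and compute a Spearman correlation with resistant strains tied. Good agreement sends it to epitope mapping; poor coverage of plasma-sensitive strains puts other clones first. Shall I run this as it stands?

The comparison sets one purified antibody against plasma, which contains other antibodies and possibly antiretroviral drugs. Drugs or nonspecific inhibition could inflate plasma breadth and make a good clone seem to cover too little. The MLV control addresses this, since MLV envelope on the same HIV backbone shares the reverse transcriptase and integrase targets. The irrelevant IgG covers nonspecific effects of concentrated immunoglobulin.

The next concern is whether an IC50 call misrepresents the monoclonal. Some antibodies plateau at partial neutralization, for example because envelope glycosylation varies among virions, so a recognized strain can be scored as resistant. Here the curves either reach 95 to 100 percent or stay at baseline. There is no intermediate group for the cutoff to hide, and tying the resistant strains fairly represents the data.

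The two thresholds are not equivalent doses, however. A 1:100 plasma dilution contains roughly 100 µg/mL of total IgG, of which one lineage is usually a small fraction. The monoclonal at 50 µg/mL may therefore neutralize strains that the plasma misses. That makes the screen generous to the clone, so poor coverage of plasma-sensitive strains remains a reasonable basis for putting others first. Many ties will coarsen the Spearman correlation, but the direct comparison of calls still shows the overlap. Shared sensitivity of easily neutralized strains could add some agreement, which would matter more for proving that the clone accounts for the breadth than for nominating it.

None of these is likely to misdirect the decision. The plan can be run as it stands, with good agreement sending the antibody to epitope mapping as a candidate.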